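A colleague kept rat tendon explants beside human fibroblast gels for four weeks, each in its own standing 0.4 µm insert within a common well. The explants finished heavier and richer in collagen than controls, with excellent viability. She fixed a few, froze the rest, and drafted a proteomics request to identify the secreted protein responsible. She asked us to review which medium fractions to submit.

Both inserts stood on the same floor for four weeks, and one held motile cells. That is long enough for fibroblasts to turn up next door and coat a specimen in cells and matrix. Her extra weight and collagen could be that coating, even with excellent viability. Proteomics would list secreted proteins either way.

Before choosing fractions, she should establish whose cells are on the tendons. She can stain the fixed explants for a human-specific nuclear antigen, including their surfaces, and run human-specific PCR on untrimmed frozen ones. Fibroblast gel is the positive control, and unexposed tendon the negative. Collagen I staining cannot settle origin. Labs have had mixed results on crossover, so her own samples must decide.

She should then count the affected wells and recalculate the gain with and without them. If filtered conditioned medium also reproduces it, proteomics is justified. Failure would leave unstable factors or reciprocal signaling possible.

For now, her request should say that co-culture increased weight and collagen, and that contact was not excluded.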